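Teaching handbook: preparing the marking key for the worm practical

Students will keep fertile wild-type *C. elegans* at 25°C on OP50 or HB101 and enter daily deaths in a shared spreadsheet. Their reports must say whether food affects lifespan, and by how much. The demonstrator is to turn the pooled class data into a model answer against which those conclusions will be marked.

The customary key runs a logrank test and accepts "no effect" when P exceeds 0.05. That can reward the wrong answer. HB101 lengthens mean life by some 15% here, but chiefly through fewer early deaths, a pattern logrank can miss altogether.

1. Announce the generalized Wilcoxon test as primary before scoring begins. It gives early deaths the greatest weight, and a test picked after viewing the curves would need a new trial for confirmation.
2. Plot both Kaplan-Meier curves together, so students can see where they separate and converge.
3. Run Wilcoxon, often listed as Gehan-Breslow-Wilcoxon, and logrank. Both belong in the key because Wilcoxon responds less to late differences.
4. List each food's Kaplan-Meier mean and age at 75% mortality, to describe average and later survival.
5. Calculate the difference in means ± 1.96 × √(SE₁² + SE₂²), using each mean's standard error. This approximate 95% confidence interval answers "by how much".
6. Award full marks for reporting both tests and arguing from the interval. Withhold the interpretation mark wherever nonsignificance is treated as equivalence.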